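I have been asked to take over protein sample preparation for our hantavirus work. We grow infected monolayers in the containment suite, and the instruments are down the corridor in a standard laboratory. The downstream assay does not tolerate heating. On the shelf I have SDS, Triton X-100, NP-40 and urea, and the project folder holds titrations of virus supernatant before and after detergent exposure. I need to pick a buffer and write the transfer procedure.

My instinct is to reach for SDS, but how well a reagent unfolds protein won't tell me whether it disinfects a monolayer. I should expect live virus after half an hour in unheated 1% SDS. The folder can't reassure me either, since those samples contained no cells. Viscous lysate might protect virus, although that is only a guess.

I'll begin with 0.5% NP-40 for 30 minutes. Triton and urea are unreliable substitutes. Support for NP-40 is slim, so I need my own proof, using the final buffer on our most crowded infected wells at the lowest volume anyone will pipette.

Afterwards I'll dilute and spin through a 100-kDa filter twice, give the retentate at least 7–9 days on fresh cells, and passage it onward. I'll immunostain plaque assays of the medium, because infected cultures can look healthy.

Two things must grow after the same cleanup: infected cells given only saline, and a small virus spike added to cleaned-up uninfected lysate. One positive NP-40 well rules the treatment out. Nothing moves until biosafety signs off.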